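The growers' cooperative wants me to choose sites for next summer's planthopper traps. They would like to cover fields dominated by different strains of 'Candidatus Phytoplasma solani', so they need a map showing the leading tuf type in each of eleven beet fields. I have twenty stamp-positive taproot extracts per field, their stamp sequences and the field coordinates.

The trap sites will only be as sound as the typing behind my map. Routine nested PCR with Tuf1f/Tuf1r and fTufAy/rTufAy could leave me with little more than half my roots, and I cannot assume that those represent the rest.

Whenever the 940 bp product is weak or missing, I will go straight back to the extract and amplify with fusAF1/tufBR1, then semi-nest with fusAF2/tufBR1. That should fill most gaps, although recovery is not established for every region, so I will tally it by field and primer system. Anything still blank remains on the map as a partial genotype.

I also need separate HpaII (37°C) and TaiI (65°C) digests. Without TaiI, a field dominated by tuf-d would look like a tuf-b field, erasing the very contrast the growers want. I will read patterns on 8% polyacrylamide against tuf-a, tuf-b and tuf-d references amplified with matching primers, then confirm each multilocus genotype and some random roots per field by sequencing. After that I can choose sites.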